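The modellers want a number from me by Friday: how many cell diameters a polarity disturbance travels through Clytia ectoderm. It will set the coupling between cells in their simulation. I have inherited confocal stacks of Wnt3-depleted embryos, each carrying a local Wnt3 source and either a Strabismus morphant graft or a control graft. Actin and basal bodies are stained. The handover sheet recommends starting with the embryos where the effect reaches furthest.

Before fitting a range, I need to know what disturbed each embryo. A graft that never settled in can become an aboral pole without any knockdown, and host cells relay that orientation a long way. The recommended embryos could hand the modellers the reach of a surgical artefact.

I'll therefore start with actin alone, reslicing uncompressed stacks because projections hide height. Against ungrafted ectoderm, I'll flag any graft that bulges, forms a rosette, or has a smooth rim of elongated cells. Only flush, unflagged grafts enter the fit. The rest get their own analysis and a tally per treatment.

Then I'll compute atan2(Δy, Δx) from apical centroid to basal body, counting offsets under 1 µm as unpolarised. I expect Strabismus loss to reverse aboral neighbours and spare oral and lateral ones, so I'll estimate range by sector, per embryo, against controls. Grafts near the Wnt3 source stay separate, since it can mask reversal and shrink my estimate.

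That expected pattern rests on few embryos. My number stays provisional until flat, injected mosaics agree.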